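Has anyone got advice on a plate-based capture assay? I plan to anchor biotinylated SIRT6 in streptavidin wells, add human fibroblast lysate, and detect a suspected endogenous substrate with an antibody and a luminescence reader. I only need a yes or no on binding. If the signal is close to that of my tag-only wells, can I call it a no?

First give some living fibroblasts the sirtuin inhibitor nicotinamide, and others vehicle. Untreated cells alone can mislead: bead-bound SIRT7 catches little native Osterix from MC3T3-E1 cells without pretreatment, but catches it after nicotinamide. A transfected positive control won't settle matters, since Osterix overexpressed in HEK293T binds well untreated.

The gain isn't established for SIRT6 in fibroblasts, hence the comparison. Load equal lysate amounts, subtract the tag-only wells and express each reading against its own input. Higher recovery after treatment means plain lysate understates binding. Make your call once you have read both sets.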